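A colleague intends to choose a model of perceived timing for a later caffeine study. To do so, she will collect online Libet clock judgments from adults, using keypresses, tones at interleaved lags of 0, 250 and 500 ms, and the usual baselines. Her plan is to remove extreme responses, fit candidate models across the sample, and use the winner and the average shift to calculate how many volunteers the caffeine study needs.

Most people would likewise begin by cleaning the data and taking the overall winner. Here that could size the next study around an effect that is partly nonperceptual. Answers about the wrong event add roughly their frequency times the lag to each inward shift, or 15 ms for 3% at 500 ms. Trimming conceals them. Without trimming, a model of such answers can win overall although it is best for only about a fifth of people, who probably confuse the events, though simple lapses could also favor it.

I recommend this revision as a usable route, without claiming that it beats all others.

First, she should retain every response and draw individual histograms at the longer lags, comparing the tally near the other event with its mirror on the far side. A cluster moving with that event points toward wrong-event answers. Tails on both sides warrant a lapse term, and a shifted main peak requires more than rare errors.

Second, she should reference times to the keypress and build each person's null from baseline biases and variances: A ~ Normal(bA, vA) and O ~ Normal(lag + bO, vO). With these densities written as fA and fO, the error model gives keypress reports (1 − p)fA + p·fO, and tone reports the converse, with p free.

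Third, she should fit probability-matching causal inference from 100,000 simulated pairs. Let D = O − A, V = vA + vO + s², and L be the Normal(0, V) density at D. With probability q = cL/[cL + (1 − c)/T], predictions are A + D·vA/V and O − D·vO/V, and otherwise they are the unaltered signals. The prior c is fitted, while s = 10 ms and T = 250 ms are assumed. Other variants describe many people better, and omitting them may overfill the error group.

Fourth, she should compare individual maximum-likelihood fits by AIC, simulating model and parameter recovery with her lags, trial numbers and 2–4% errors.

Excluding the error group may sacrifice real binding, and it weakens the error model partly through selection alone. I would approve the plan once it commits to giving the model ranking, effect and required sample size both with and without that group.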